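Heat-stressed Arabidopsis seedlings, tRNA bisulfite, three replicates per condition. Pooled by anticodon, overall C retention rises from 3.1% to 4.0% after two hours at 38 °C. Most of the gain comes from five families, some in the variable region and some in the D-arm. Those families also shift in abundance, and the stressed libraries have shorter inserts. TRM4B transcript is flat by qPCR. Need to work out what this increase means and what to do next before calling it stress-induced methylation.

My best bet is that the rise reflects a change in which molecules you counted. Pooled retention is weighted by abundance and coverage, and both changed, so it does not yet show stress-induced methylation.

I would work through these explanations in order, starting with the existing data.

1. The tRNA mixture shifted. More reads from already methylated tRNAs will raise the average. Calculate retention per site and per isodecoder, then recompute the total with both conditions fixed to the control weights. If the gain disappears, composition explains it. Separate nuclear from organellar tRNAs, since the latter carry little m5C and can dilute the total.

2. Shorter inserts changed coverage or mapping. They can overrepresent positions 48 to 50 and are more easily misassigned. Compare reads of matched length and span, keeping only confident assignments. If the gain sits in fragments, size-select intact tRNA before conversion next time.

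3. Some retained Cs are artefacts, particularly in the D-arm. Runs of Cs on the same read suggest poor conversion, so check your spike-in or normally unmethylated Cs in each library. An isolated signal at 20, 20a or 20b could be a modified U, probably acp3U, which TGIRT often reads as C even after AlkB. If a family mixes C and T there, a shift towards the T-encoding members can raise retention without any methylation. Assign reads to members using other positions, and run a no-bisulfite control to see whether your enzyme gives C calls on the T-encoding ones. Exclude a mixed site unless the signal holds in C-encoding members.

4. Methylation really increased. This is most plausible at 48 to 50. Flat TRM4B transcript does not exclude it, because enzyme activity can change, although selective decay of unmethylated tRNA would look the same.

If particular sites survive, test them with a beta-binomial model using biological replicates and multiple-testing correction. Then repeat the heat treatment with wild type and a trm4b mutant, ideally with four replicates, processed together with an unmodified structured spike-in. Use targeted amplicons with UMIs, and a northern blot to check abundance and cleavage. LC-MS on the purified tRNAs is a good independent check.

I would claim increased methylation once the same site rises in intact tRNA of the same isodecoder and the signal depends on the methyltransferase.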